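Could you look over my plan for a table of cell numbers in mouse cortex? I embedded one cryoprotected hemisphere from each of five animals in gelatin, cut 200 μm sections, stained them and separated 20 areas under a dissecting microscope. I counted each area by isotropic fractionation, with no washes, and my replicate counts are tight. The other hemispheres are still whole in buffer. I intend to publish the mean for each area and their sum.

Published as they stand, your numbers could be about 25-30% too low. Sectioning and microdissection can lose material without any visible sign, and tight replicates cannot reveal that.

Dissect each spare cortex whole, matching the outer boundaries and white matter treatment, and count it. Divide that total by the same mouse's regional sum, then multiply its areas by this factor before averaging. Expect roughly 1.4, although that figure is thinly supported and your own measurements take priority. Publish the raw counts and factors too, stating that you assume symmetric hemispheres and proportionally uniform loss.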